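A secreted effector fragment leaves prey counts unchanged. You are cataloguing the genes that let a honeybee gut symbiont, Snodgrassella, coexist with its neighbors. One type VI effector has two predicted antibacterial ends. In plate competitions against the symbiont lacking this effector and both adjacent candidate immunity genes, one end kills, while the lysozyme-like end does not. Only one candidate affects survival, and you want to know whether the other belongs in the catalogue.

Retest in another species before dropping the gene. The symbiont may tolerate its own functional enzyme without immunity, leaving the partner gene nothing to rescue. Evidence for this is limited, so check directly. Choose prey that are harmed by periplasmic expression of the lysozyme-like domain. Deliver the fragment from an attacker that still secretes but has lost all other antibacterial effectors, since those would kill foreign prey regardless. Compare prey carrying no candidate, each one, or both. Protection by just one identifies the partner. If nothing dies, vary the species or conditions.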